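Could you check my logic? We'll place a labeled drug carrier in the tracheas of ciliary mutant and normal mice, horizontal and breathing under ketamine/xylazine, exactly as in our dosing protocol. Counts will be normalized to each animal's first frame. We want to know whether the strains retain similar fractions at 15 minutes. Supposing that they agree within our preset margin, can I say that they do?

Uneven delivery is the obvious objection, but normalizing to each mouse's starting counts handles it. I did pause at a mutant being judged by a net outcome, since a backup can make a broken mechanism seem unimportant. Immunologists meet this when blocking nitric oxide hardly relieves T cell suppression, because a prostaglandin keeps it going.

In airways, exhalation can maintain roughly 80% of normal clearance without ciliary beating. Reports are mixed, and a claim about cilia would need checking just after euthanasia at 37°C.

But the error arises only when you assign the movement to a mechanism, and you are asking how much carrier remains during your dosing protocol. Carrier removed by airflow is just as gone as carrier removed by cilia. So yes, keep the mice breathing, and report such a result as similar total retention under that anesthetic and posture.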